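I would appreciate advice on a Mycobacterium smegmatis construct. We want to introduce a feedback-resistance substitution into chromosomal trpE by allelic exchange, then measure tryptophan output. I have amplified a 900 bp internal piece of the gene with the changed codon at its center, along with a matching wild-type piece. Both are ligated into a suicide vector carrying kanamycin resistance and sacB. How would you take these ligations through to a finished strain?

Most people would start by transforming DH5α, and that is the right choice here.

The time to avoid E. coli is when a complete feedback-resistant trpE is expressed from a constitutive promoter such as hsp60. Correct clones can then be unobtainable, probably because of uncontrolled enzyme activity, and the ligation should go directly into the mycobacterium. Your insert is only an internal piece of the gene. It cannot supply a working enzyme, whichever codon it carries.

Select DH5α transformants on kanamycin, check several by digestion, and sequence the insert. Expect the mutant and wild-type pieces to clone about equally well. If neither does, look at the ligation and competent cells.

Next, prepare plenty of clean plasmid. Integration by homologous recombination is rare, so you need far more intact DNA than a ligation provides. Electroporate M. smegmatis, select single crossovers on kanamycin, grow without antibiotic, and counterselect on sucrose. Supply tryptophan during these steps, since integrating an internal fragment interrupts trpE. Finally, sequence the locus to distinguish mutants from restored wild type.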